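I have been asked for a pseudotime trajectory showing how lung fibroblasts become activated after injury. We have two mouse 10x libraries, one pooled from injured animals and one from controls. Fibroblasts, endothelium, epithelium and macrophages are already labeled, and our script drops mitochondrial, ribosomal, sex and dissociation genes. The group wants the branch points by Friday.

My branches will inherit whatever drives the PCA. Cmss1 and Cdk8 look ordinary and pass our filter, yet they can rise throughout one library, which here could mimic an injury branch. I'll remove them, along with Gm42418 and Malat1, from the variable features, keeping their counts. They don't affect every dataset, so before extracting fibroblasts I'll compare libraries within each lineage and flag anything moving over twofold in the same direction in all four. Unrelated hits join the exclusions, while coherent programs stay. Then I'll see which subclusters survive the change before fitting a trajectory.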